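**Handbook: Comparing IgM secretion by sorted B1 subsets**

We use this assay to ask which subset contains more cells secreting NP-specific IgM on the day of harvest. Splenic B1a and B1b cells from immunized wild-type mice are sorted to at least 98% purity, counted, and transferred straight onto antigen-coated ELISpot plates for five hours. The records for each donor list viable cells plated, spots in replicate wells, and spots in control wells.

1. Compare the sorted fractions directly as background-subtracted spots per viable cell plated, because these are the cells being tested.
2. Omit endpoint subset counts. They matter after weeks in lymphocyte-deficient hosts, where B1a grafts can become partly B1b, but five hours on a plate allows no meaningful outgrowth.
3. Average replicate wells and use a paired test, since each donor supplies both fractions.
4. Check recovered composition if you ever add an adoptive transfer, because labs differ on how well the sorted phenotype lasts.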